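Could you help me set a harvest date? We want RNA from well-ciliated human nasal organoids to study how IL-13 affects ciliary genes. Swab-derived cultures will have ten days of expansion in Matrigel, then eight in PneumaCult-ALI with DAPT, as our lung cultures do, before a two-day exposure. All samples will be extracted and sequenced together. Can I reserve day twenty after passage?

Batch effects are the standard concern, but processing everything together deals with them. Your date, though, is inherited from a different tissue, and a timetable transfers only if the material starts in an equivalent state.

Lung cultures begin with cavities. Nasal ones can be mostly solid and develop few visible cilia, probably because there is no room inside. You could therefore expose poorly ciliated organoids and misread the response as that of mature epithelium.

I'd allow four extra days to open lumens. After expansion, use Advanced DMEM/F-12 with nothing but 1% each of HEPES, GlutaMAX and penicillin/streptomycin, renewing it after two days. Check that cavities have grown in number and size, then begin complete PneumaCult-ALI with 10 µM DAPT. Beating should appear within 6–10 days, making day twenty-four your provisional harvest. Other groups' results are inconsistent, so first try both schedules, comparing the overall beating fraction and the rise in FOXJ1 and SNTN over expanding cultures.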